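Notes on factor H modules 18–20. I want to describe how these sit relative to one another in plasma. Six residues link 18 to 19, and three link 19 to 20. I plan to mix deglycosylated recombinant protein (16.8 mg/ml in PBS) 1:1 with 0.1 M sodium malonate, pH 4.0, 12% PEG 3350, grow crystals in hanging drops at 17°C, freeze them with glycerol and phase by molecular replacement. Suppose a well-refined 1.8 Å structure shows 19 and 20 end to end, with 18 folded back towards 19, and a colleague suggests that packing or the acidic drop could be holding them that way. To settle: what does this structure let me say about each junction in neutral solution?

I can say that 19 and 20 probably remain end to end in neutral solution, but only that 18 can fold back. The structure does not establish that it usually does.

A three-residue linker holds neighbouring modules close together and restricts their movement, so the 19–20 arrangement is likely to survive a change of conditions. Six residues leave room for a hinge. Unless 18 and 19 bury a substantial interface, their alternative orientations may differ by only a few kJ/mol, which lattice contacts can easily supply. At around pH 4, histidines and some carboxylates will also be protonated, changing the interactions across that junction. My colleague's objection therefore matters for 18–19, and 1.8 Å resolution cannot answer it, because a trapped conformation can be perfectly ordered.

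I will inspect the buried area and symmetry contacts at both junctions, then collect SAXS data in PBS at pH 7.4 and compare the crystal model with extended models and flexible ensembles. Until then, the bend will be described as a feature of this crystal.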